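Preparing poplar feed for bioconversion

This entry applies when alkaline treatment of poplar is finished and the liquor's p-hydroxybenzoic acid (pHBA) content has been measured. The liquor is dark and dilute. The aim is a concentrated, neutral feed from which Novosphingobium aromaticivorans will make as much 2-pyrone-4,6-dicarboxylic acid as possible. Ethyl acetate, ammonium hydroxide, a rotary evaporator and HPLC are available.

1. Set the liquor to pH 5.5 and extract with two equal volumes of ethyl acetate in turn. Avoid making an oil from a pH 2 extract. It can consume roughly fourfold more base than its pHBA requires, and the inhibition costs more than its extra aromatics contribute.
2. Return the pHBA to plain water through repeated small washes, replenishing solvent as needed. This leaves colored material behind. Assay the washes to confirm recovery.
3. Concentrate the washes to about 75 mM and neutralize with ammonium hydroxide, because sodium inhibits more.
4. Label the bottle with R, its moles of ammonium per mole of pHBA. Values well above one indicate unwanted acids and call for repurification or dilution.
5. Add the expected net ammonium from pH control to R × pHBA concentration. Keep the sum below roughly 100 mM to protect conversion.
6. Formulate at about 45 mM pHBA with 50 mM glucose. Feed gradually, holding reactor pHBA below 20 mM, since large doses may convert incompletely.
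7. Watch for accumulating protocatechuate or pHBA, which signals stress. The procedure has little replication, and a good R does not exclude organic inhibitors.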